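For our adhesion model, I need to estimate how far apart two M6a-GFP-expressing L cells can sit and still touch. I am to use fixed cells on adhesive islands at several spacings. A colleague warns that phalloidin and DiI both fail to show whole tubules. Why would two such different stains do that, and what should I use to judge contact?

They need not fail for the same reason. Phalloidin misses the distal stretches in L cells, probably because few actin filaments extend that far. DiI's partial labelling has no confirmed explanation. An unfavourable membrane is one possibility, and poor delivery to structures with little membrane is another.

I can design the measurement without resolving that. An invisible end could turn a touching pair into a separated pair and shrink my estimate of reach. I should therefore follow M6a-GFP itself, with a non-tubulating GFP membrane marker as the baseline, matched in expression and surface delivery. Any anti-M6a antibody goes on after fixation.

Even GFP cannot show a tubule that fixation has removed. I will image around 5–10 cells in each group while alive, fix them on the stage, and measure the same cells again. Repeated tracing and successive live frames will tell me how much change is ordinary.

If either group's counts or lengths fall further than that, I will build the contact-versus-distance curves from live cells throughout. If neither does, I will use fixed GFP images.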